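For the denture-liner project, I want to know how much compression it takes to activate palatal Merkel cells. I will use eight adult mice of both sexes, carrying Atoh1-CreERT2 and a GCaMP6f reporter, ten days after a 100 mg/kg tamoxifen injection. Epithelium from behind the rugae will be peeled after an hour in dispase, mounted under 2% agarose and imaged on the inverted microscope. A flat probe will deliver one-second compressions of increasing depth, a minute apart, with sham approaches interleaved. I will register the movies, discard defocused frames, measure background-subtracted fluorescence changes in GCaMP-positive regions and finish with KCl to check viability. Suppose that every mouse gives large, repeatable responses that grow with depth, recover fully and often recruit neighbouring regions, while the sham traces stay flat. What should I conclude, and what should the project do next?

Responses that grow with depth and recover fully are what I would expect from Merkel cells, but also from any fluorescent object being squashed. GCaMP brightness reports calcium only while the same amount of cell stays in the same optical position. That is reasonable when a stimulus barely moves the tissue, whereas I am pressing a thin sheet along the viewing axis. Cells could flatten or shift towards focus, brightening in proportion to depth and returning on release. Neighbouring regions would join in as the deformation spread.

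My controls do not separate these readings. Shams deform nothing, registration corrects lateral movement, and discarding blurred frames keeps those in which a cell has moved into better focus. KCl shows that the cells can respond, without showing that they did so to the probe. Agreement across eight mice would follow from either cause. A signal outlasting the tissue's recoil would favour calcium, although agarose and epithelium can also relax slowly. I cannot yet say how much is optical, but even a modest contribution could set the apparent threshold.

Suppose the signal does prove to be calcium. I would still need to ask whether any other cell could have produced it. Cre permanently marks the descendants of whichever cells expressed it, and this epithelium renews quickly, so ten days could allow label to accumulate outside Merkel cells.

Whether that matters here is something only an experiment could establish. In palate, most of its label can be in cells lacking the Merkel marker keratin 8, possibly keratinocytes, although the evidence is thin. Non-Merkel epithelial cells also give large, spreading responses to compression, which would survive any movement correction.

For now I cannot credit either the threshold or the recruitment to Merkel cells. I will image further sheets with a 410 nm reference for movement, fix them, and stain for GFP and keratin 8 so that each responder can be identified. The threshold will come only from confirmed single Merkel cells. If these are scarce, I will need a better validated driver, since extra tamoxifen is unlikely to improve specificity.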